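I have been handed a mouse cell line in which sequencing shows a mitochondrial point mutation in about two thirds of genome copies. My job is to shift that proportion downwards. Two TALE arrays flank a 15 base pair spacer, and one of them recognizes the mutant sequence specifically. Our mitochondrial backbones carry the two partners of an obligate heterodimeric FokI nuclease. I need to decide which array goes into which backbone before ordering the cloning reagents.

Editing by a G1333-split deaminase favours one strand, depending on where its halves sit. If I were converting a central cytosine with that enzyme, I would put the C-terminal half on the TALE recognizing the opposite strand. My backbones carry FokI, however, which cuts both strands so that the mutant genome is degraded. There is no cytosine to deaminate and no edited strand to choose. I will assign one FokI partner to each array as convenient, then measure heteroplasmy and mitochondrial DNA copy number as usual.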